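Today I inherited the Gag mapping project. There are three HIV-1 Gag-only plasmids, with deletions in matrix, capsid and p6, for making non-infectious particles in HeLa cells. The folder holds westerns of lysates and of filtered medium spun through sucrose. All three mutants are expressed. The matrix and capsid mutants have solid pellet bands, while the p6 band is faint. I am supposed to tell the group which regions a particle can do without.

Gag can reach a pellet in bulk without ever forming a particle, probably as aggregates on shed membrane. So my two healthy-looking lanes prove only release, and I need electron microscopy of those mutants as much as of the faint one. The evidence for this trap is narrow, which leaves me no way to guess whether it applies here.

I'll set up independent transfections with full-length and empty-vector controls, blot everything alike, and calculate release as 100 × (mutant pellet/lysate) / (full-length pellet/lysate). At the 48-hour harvest I'll fix cells for thin sections, then search their membranes, cytoplasm and surroundings.

What would convince me? I want round buds and free shells of about 100 nm, matching full-length Gag. A solid band with nothing but broad, dense patches would point to faulty assembly, and I would then image that pellet in case the sections missed something. A faint band with tethered particles would suggest a scission defect.

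Only visible particles earn the label "dispensable." Even a failure won't prove that the region makes essential contacts, since the deletion might simply misfold Gag.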